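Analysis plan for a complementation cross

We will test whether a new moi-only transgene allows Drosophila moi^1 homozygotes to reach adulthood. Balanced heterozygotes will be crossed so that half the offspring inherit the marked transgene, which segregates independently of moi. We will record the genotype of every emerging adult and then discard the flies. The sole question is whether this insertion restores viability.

Adult counts arise from Mendelian segregation followed by the survival of each genotype. Homozygotes with and without the transgene should begin in equal numbers, while their balanced siblings show how many offspring the cross can produce.

A moi-only rescue becomes misleading when its survivors serve as healthy controls, since moi^1 also depletes dTgs1, which shares its transcript, and the transgene leaves that deficit in place. Here, survival is the entire endpoint and the flies have no later use. The usual counts answer the question.

We will collect adults until emergence ends, including any with malformed wings. Among transgene carriers, full viability predicts one homozygote for every two balanced heterozygotes. Relative viability will therefore be twice the number of homozygotes divided by the number of balanced heterozygotes. We will calculate the same value for noncarriers and report both with confidence intervals.

If homozygotes emerge at a clearly higher frequency among carriers, we will conclude that the insertion rescues moi^1 lethality.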